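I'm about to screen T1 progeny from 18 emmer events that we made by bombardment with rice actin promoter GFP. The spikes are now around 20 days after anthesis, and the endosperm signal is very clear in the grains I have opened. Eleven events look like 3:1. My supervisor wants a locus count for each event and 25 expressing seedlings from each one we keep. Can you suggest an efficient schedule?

Your timing is good, because you need to score embryos as well. Even with the actin promoter, endosperm counts promise about a tenth more expression than seedlings deliver, and the odd event delivers none. That is only a rough guide from one cultivar, and your eleven 3:1 events are not exempt.

Over the next five days, isolate embryos from both bright and dark grains of every event. Plate them on a grid so that each stays linked to its endosperm score.

A few days later, record whether each pair fluoresces in both tissues, only endosperm, only embryo or neither. The share of bright endosperms that produced bright seedlings is that event's success rate. Divide 25 by it to estimate the grains required.

Next, compare each tissue's counts with 1:1, 3:1 and 15:1, rejecting any ratio with chi-square above 3.84. Report any fit in terms of expressing loci, since it does not establish copy number.

Pot up fluorescent seedlings from several events, genotype the dark ones by PCR, and confirm expression in T2.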